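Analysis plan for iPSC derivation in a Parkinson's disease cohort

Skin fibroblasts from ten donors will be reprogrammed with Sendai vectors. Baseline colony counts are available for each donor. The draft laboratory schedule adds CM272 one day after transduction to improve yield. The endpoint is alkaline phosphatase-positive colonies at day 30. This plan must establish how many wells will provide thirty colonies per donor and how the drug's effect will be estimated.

The conventional calculation multiplies baseline yield by an expected enhancement and adds reserve wells. It assumes that treatment can do little harm, whereas CM272 after Sendai may abolish colonies. The drug induces interferon response genes that probably restrict vector replication, and it cannot reprogram cells without the vector's factors. Treated reserves would fail too. Because evidence is limited and the cause unproven, we will separate production from evaluation.

1. Production will use Sendai without CM272. Wells per donor will equal thirty divided by that donor's untreated colonies per well, rounded up, plus reserves. No enhancement will be borrowed from lentiviral experience.

2. Dose finding will use spare fibroblasts, beginning at 200 nM for 48 hours. We will select a dose that reduces H3K9me2 relative to total H3 and preserves proliferation, using small increments because the window is narrow.

3. OAS1, MX1 and MX2 will be measured after treatment. If they are induced, the planning yield for the combination will be zero.

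4. The combination will be confined to three treated and three vehicle wells from one donor. Vector RNA and viability will be recorded during the first week. Loss of RNA with preserved viability will be read as suggesting antiviral restriction rather than toxicity.

5. Efficiency will be calculated as day-30 colonies divided by cells seeded, and compared with vehicle within donor and vector. Empty wells will be retained as results. Earlier colony appearance is not expected.

6. Donors with inadequate yields will move to episomal plasmids, with CM272 given after transfection. Where integration is acceptable, inducible lentivirus may be used, with treatment covering the 48 hours immediately before doxycycline. No gap will be allowed, because H3K9me2 recovers within two days.

Pretreatment and washout before Sendai will not serve as a fallback, since that schedule is untested and antiviral genes would already be induced.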